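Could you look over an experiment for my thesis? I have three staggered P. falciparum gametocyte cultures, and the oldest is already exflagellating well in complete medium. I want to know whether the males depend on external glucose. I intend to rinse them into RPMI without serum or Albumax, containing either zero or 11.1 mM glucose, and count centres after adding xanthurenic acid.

A quick serum-free comparison could misjudge glucose's effect, because even your glucose-fed cells would exflagellate unreliably. Using 10% serum would mislead too, since it supplies saturating glucose.

Include 0.1% human serum in every rinse and both activation media. Its 5 µM or so of glucose is about a twentieth of the half-maximal level, so only the supplemented arm should exflagellate, and it should do so fully. The evidence is narrow, so first titrate serum in both arms on all three cultures, judging each against its own control with glucose and 10% serum.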